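A few large glasses of water can dilute urine fourfold. Chemists compensate by dividing each compound's signal by the urine's overall concentration. But a signal that never diluted, such as instrument background, then seems to have quadrupled.

Geneticists likewise divide each gene's RNA count by a sample's total. Genes that don't keep pace with the total acquire trends that can invent or erase correlations between them. Both adjustments leave their own imprint on the data.

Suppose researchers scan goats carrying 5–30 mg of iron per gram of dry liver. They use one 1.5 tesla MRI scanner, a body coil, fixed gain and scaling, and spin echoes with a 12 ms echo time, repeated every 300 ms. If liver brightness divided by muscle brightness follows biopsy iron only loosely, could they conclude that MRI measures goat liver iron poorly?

They would be judging an adjusted number, which carries every quirk of its reference. Like urine concentration or total counts, muscle could be obscuring a good relationship, though through scatter more than a trend. MRI might be blamed for the analysis.

In minipigs on a stable scanner, muscle division can worsen precision, especially with rapid repetition and iron under about 34 mg/g. It helps only at 1200 ms, and modestly. To learn whether goats behave likewise, regress the logarithm of biopsy iron on mean liver brightness alone, compare both methods on goats withheld from fitting, and drop muscle unless it lowers the error.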